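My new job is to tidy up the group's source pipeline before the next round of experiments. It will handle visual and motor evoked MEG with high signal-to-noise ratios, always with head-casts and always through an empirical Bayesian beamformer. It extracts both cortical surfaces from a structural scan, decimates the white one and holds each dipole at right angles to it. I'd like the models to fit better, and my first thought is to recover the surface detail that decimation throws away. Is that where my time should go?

Recovering that detail would give me more faithful normals and essentially the same fit. That holds on the white surface whether I read them off the dense mesh or pool them over neighbourhoods. The useful ingredient is the pial surface that we already extract, since orienting dipoles along the links between matched white and pial vertices improves fit for nearly everybody. If those links run closer to the cortical columns, that would explain why perfecting a perpendicular achieves so little.

So the decimation stage needs rewriting first. I'll start with one-to-one surfaces, prune the pial mesh to about a tenth, around 30,000 vertices, and impose the same retained vertices and connectivity on the white mesh. An assertion that the index lists match will stop anyone from pruning them separately and ruining the pairs.

After that, each source sits at its white point w and points along (p − w)/‖p − w‖, with p the matched pial point. I'll make these link vectors the pipeline's default and regenerate every lead field.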